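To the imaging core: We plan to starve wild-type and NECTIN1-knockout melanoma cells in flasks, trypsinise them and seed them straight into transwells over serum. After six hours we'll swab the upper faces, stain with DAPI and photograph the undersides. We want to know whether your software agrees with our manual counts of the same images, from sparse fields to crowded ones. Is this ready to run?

Most people worry about pores being counted as cells, but with DAPI you'll be scoring fluorescent nuclei, which empty pores lack.

I did pause over an adhesion mutant being assayed straight after dissociation. A function can go unseen when the test withholds what engages it, much as a mutant of the force-sensing channel PIEZO1 can ignore a drug at rest yet respond during stretch. Your wild-type cells will start without junctions and may well cross as readily as the knockouts. If you were measuring restraint by NECTIN1, you would need to starve them as a dense layer on the insert first.

That bias only harms a comparison between genotypes, though, and yours is between two counts of one image. An extra nucleus is there for both you and the software to find, whatever let it through. Run the plan as written and send us the images.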